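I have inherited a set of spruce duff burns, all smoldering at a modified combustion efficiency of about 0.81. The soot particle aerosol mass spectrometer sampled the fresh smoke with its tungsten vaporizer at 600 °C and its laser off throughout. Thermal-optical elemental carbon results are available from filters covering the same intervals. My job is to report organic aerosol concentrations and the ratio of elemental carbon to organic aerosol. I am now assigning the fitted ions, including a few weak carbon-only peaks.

Do those carbon-only peaks need special treatment? With this fuel, they would if I were deriving black carbon from laser-on spectra. The laser probably chars organics in smoldering smoke, producing enough C₅⁺ and larger clusters to overstate black carbon around tenfold. In that case I would count only C₁⁺ through C₄⁺.

But the laser was never on, so it cannot have charred anything. The tungsten vaporizer does not vaporize black carbon at 600 °C, either. My weak carbon-only peaks are ordinary fragments of organic molecules, and they belong in the organic total whatever their size.

I will therefore process these files in the standard way. I will fit the peaks at high resolution, correct for gas-phase contributions using filtered air, and add up the organic ions in nitrate-equivalent mass. Dividing by the product of the organic relative ionization efficiency and the collection efficiency gives organic aerosol. Then I will average over each filter's sampling window, put both measurements on the same dilution basis, and divide the filter's elemental carbon concentration by that average.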